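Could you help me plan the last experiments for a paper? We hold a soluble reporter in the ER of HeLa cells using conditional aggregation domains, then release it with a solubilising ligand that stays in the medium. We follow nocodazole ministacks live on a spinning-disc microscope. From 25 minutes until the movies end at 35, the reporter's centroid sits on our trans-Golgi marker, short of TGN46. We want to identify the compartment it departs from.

Sustained release keeps feeding the cis cisterna, so a centroid can settle midway even while cargo accumulates in the trans-Golgi network (TGN). Before naming the compartment, do three things.

1. Record for about an hour, until the ER drains, watching for movement towards TGN46.
2. Fix at 30 minutes for immuno-electron microscopy, which separates cis and TGN pools.
3. Blot a furin-cleavable version. Exclusively cleaved protein outside cells, with largely intact protein inside, supports TGN transit.

Reports from other labs vary, so confirm that these tests agree in your release system.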